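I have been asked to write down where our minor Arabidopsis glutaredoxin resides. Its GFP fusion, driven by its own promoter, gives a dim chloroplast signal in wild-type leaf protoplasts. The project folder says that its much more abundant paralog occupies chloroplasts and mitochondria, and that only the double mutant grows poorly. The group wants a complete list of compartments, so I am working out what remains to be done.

Writing "chloroplasts only" could omit a real location. An abundant, redundant paralog can leave a scarce protein undetectable in one compartment, even at higher laser power. I will transfect the same fusion into verified paralog-knockout and wild-type protoplasts together, match the settings, and score overlap with a mitochondrial dye in single optical sections. A UBIQUITIN10-driven fusion in wild type will be my second test. Mitochondrial signal in both tests supports targeting, whereas overexpression alone could mean mistargeting. Evidence for this effect is limited, so I will check another knockout allele and report each location with its conditions.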